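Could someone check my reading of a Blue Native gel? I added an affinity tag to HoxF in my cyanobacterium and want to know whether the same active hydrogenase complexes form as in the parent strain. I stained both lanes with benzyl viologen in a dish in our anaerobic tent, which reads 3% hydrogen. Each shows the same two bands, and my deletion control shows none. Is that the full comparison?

Reporting identical sets of complexes now could miss a major form that differs between your strains but stains in neither. Hydrogen is the substrate, your tent supplies roughly thirtyfold less than pure gas, and complexes tolerate that shortage unequally.

Rerun the samples and seal the gel in anoxic buffer with 1 mM benzyl viologen. Flush with 100% hydrogen somewhere safely vented, hold it under that gas until no new bands appear, and then compare strains. This advice rests on qualitative evidence from one enzyme, so test it with a matched duplicate under tent gas.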